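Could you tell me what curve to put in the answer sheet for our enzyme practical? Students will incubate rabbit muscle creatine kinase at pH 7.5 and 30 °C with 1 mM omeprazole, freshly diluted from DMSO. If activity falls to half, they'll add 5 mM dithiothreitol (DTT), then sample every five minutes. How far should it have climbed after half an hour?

Your question assumes a product that is known from a different setting. When a compound normally needs converting before it reacts, leaving out the conversion can change the bond it makes, and therefore what will break that bond.

The textbook disulfide comes from omeprazole that has passed through acid. Yours goes straight into neutral buffer, so a sheet based on the stomach could promise far too much recovery, and students with sound results would think they had failed.

The curve may simply go flat. On Giardia triosephosphate isomerase, unactivated drug makes cysteine adducts that withstand reduction, probably through a carbon-sulfur bond at benzimidazole C2. Adding DTT prevents further loss, while the missing activity and thiols stay missing. I can't tell you that creatine kinase behaves likewise, so rehearse it first.

Add 5 mM DTT to separate aliquots at about 75%, 50% and 20% residual activity, and follow them beside a reaction without DTT. Draw a recovery curve only if activity rises above its value at the moment of addition. If it levels off, label that as quenching of free drug.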